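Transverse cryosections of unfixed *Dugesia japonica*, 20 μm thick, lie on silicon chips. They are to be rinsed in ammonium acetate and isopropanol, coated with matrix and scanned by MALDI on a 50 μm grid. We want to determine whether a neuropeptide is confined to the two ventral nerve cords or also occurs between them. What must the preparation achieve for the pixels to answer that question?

Take each section from isopropanol into supercritical CO₂ drying without ever letting it dry in air. The reasoning starts from what a pixel measures.

1. A pixel reports whatever lies under the laser. A crack therefore reads as missing peptide, and a shifted fragment reads as misplaced peptide.
2. Rinsed tissue has liquid in its pores. Evaporation creates menisci that exert a pressure P ≈ 2γ/r, where γ is surface tension and r is pore radius.
3. For isopropanol, γ ≈ 0.02 N/m, so r = 100 nm gives P ≈ 0.4 MPa. This is the likely cause of cracking.
4. Evaporation rate is absent from the formula, so neither fast nitrogen drying nor slow desiccation escapes the stress.
5. Above a fluid's critical point, the liquid–gas interface vanishes, and P vanishes with it.

Accordingly, submerge the chip in isopropanol in a critical point dryer, exchange into liquid CO₂, and stay above 1200 psi and 31 °C for 4 min. Vent slowly and warm, since condensation would restore menisci. The benefit is known only qualitatively, so verify that the cords stay intact and retain known peptides.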